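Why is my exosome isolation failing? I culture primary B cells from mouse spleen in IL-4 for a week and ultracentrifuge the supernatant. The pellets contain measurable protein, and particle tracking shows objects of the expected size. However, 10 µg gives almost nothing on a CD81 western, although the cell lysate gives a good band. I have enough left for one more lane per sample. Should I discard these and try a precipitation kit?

Calling these isolations failures would mistake an unsuitable marker for a lack of vesicles. B cells do express CD81, as your lysate shows, but vesicles from seven-day IL-4 cultures do not reliably give a CD81 band. The same goes for CD63. You would expect strong CD81 with LPS stimulation, and strong CD63 with LPS plus IL-4. The dependable marker under your conditions is CD9, so spend your last lane on that.

Load about 10 µg without reducing agent. Include lysate and a pellet made from unused medium, because serum can add CD9. Check Ponceau staining, split the membrane near 50 kDa, and probe below for mouse CD9 (22–27 kDa) and above for calnexin (about 90 kDa).

Keep any sample whose CD9 clearly beats the medium lane and which lacks calnexin, provided the lysate has it. If CD9 is blank too, verify the antibody on a known positive before changing your isolation.

This pattern is not extensively documented, so try the antibody on a fresh pilot preparation before using up your samples.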